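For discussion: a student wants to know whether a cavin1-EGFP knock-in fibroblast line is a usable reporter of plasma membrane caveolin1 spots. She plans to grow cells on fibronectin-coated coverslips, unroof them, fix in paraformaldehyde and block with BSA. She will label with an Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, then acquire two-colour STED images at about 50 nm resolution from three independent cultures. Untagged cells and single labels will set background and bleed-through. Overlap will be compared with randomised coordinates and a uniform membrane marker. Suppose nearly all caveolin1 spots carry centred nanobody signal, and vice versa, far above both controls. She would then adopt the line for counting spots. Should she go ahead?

Cavin1 and caveolin1 are different proteins, so I first wonder whether one could be present where the other is missing. Caveolin1 can form small assemblies without cavin1, and cavin1 can leave the membrane when caveolae flatten. Unroofing before fixation might strip some of the coat, while incomplete tagging or labelling could leave other spots dark. All of these would produce caveolin1 spots without nanobody signal, however, and the supposed result shows very few. The reverse comparison likewise argues against many cavin1 aggregates or patches of cleaved EGFP on the membrane.

Could the agreement be artificial? Atto647N is hydrophobic and can stick to membranes, but untagged cells would reveal that. Single labels cover bleed-through between the dyes, and knockout validation supports the caveolin1 antibody's specificity. A directly labelled nanobody also leaves little opportunity for secondary antibody cross-reaction. Crowding or membrane folds could generate chance overlap, but randomised coordinates and the uniform membrane marker test those explanations. Centred signal at about 50 nm resolution is persuasive for structures roughly 60 to 80 nm across.

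I also consider what the preparation removes. Unroofing discards the upper membrane, cytosol and most internal vesicles, leaving the adherent plasma membrane. That suits a question about plasma membrane spots, although the result describes that surface. Closely packed caveolae may merge into one spot, but this affects both channels, and she is counting spots without claiming that each is a single caveola. The tag might alter caveolar abundance or dynamics somewhat, yet that would not undo its ability to report the caveolin1 spots present in this line.

None of these risks holds up as a reason to change the design. Given near-complete agreement in both directions, well above the controls, I am fairly confident that the chance of being misled is low for counting spots under these conditions. She should go ahead as planned.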